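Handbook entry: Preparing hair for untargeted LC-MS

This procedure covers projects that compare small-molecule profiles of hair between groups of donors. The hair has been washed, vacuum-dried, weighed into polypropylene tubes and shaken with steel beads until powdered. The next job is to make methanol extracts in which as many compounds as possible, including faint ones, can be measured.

The beads have scratched the polypropylene, so methanol would now leach contaminants from it, even in reinforced tubes.

1. Tare a clean tube, because you will need the powder's mass.
2. Tip in the dry powder without the beads. Do not scrape or rinse, since both carry contaminants across.
3. Weigh, and only then add methanol. Leached compounds can suppress analyte signals, which blank filtering cannot restore.
4. Divide each intensity by the transferred mass, which corrects for powder left behind.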